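A hasty reader takes a caliper measurement of a mouse's cheek tumor to be all tumor. Yet small tumors lie within muscle, which the calipers also grip, so a sizeable reading can mean almost no tumor. Repeating the measurement preserves the error. Any total that includes its target's surroundings runs high, especially when the target is small.

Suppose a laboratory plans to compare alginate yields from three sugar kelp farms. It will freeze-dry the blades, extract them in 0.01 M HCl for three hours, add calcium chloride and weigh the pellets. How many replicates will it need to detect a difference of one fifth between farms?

The balance is this laboratory's caliper. Alginate is the small tumor, since weak acid releases little of it, and everything else that precipitates is the muscle. More replicates would sharpen an inflated figure, and might establish a difference between farms that has nothing to do with alginate.

Such pellets can contain more fucose, from a different polysaccharide, than alginate's own mannuronic acid. Limited evidence suggests that weighing overstates alginate severalfold, perhaps more than tenfold. Unlike the tumor, some of the target may also lie outside what is measured, still dissolved.

The laboratory should first run a pilot, collecting an ethanol precipitate after the calcium one. It should hydrolyse both, measure mannuronic and guluronic acids, and correct for losses using a known alginate. The scatter in those sugar-based yields should set the number of replicates.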